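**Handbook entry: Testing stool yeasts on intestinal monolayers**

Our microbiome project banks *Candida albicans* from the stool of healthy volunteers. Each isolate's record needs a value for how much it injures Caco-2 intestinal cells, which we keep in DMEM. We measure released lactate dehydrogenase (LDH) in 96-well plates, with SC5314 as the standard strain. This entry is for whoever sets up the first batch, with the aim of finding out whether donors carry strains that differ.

The customary approach is to infect in the cells' own DMEM and trust the positive control, but SC5314 makes damaging hyphae where other isolates may not. Vaginal isolates generally filament better in RPMI-1640. Gut isolates on Caco-2 cells need their own comparison.

1. Pilot several isolates and SC5314 in both RPMI and DMEM, because SC5314 alone cannot expose an unsuitable medium.
2. Serum-starve confluent wells overnight, then supply 100 µL of test medium without serum or phenol red. Serum contributes LDH and promotes hyphal clumps, while the dye can disturb absorbance readings.
3. Deliver one yeast per 100 cells in 100 µL of matching medium. This is a workable starting dose, although it has not been optimized.
4. Incubate for 24 hours at 37°C in 5% CO₂. Inspect for hyphae and intact uninfected monolayers, since either being absent undermines the reading.
5. Spin gently to settle debris and assay the supernatant. Record 100 × (isolate − uninfected)/(SC5314 − uninfected), matching controls by plate and medium because backgrounds vary.
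6. Adopt the medium where isolates reproducibly exceed background, since only measurable signals can be ranked.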